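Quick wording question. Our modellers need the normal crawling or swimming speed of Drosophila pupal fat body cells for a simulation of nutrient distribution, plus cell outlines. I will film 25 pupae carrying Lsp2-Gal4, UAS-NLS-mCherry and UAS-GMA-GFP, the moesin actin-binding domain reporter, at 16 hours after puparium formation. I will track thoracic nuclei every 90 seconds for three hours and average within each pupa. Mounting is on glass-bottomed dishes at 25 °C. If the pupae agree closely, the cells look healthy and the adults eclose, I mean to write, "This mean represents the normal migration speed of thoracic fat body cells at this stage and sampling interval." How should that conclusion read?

The word carrying the weight is "normal", so we should look at what we have added to these animals. Glass-bottomed dishes at 25 °C are ordinary conditions, and imaging every 90 seconds is fairly gentle, with eclosion arguing against serious heating or drying. That interval will miss small turns, but our sentence already declares it. Averaging within pupae gives us the right unit of replication, and 25 should be plenty.

Lsp2-Gal4 and nuclear mCherry put some expression load on the cells, but neither is designed to touch the machinery of movement. A nucleus can shift within such a large cell, although over three hours it should follow the cell reasonably well.

GMA-GFP is harder to wave through. We want it for outlines, but it draws them by binding cortical actin, and these cells propel themselves through contractions of that same cortex. Expressed strongly from larval life onwards, a moesin fragment could compete with native actin-binding proteins or alter how the cortex turns over and deforms. It may well be harmless, but any effect would land directly on the number our modellers will use.

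Would our checks reveal it? Every pupa carries the same reporter, so they could agree closely on a shifted speed. Cells moving at an altered pace could look healthy, and adults could still eclose. Fortunately, we track nuclei, so the speed measurement does not need GMA-GFP at all, and leaving it out of some animals tests the question directly.

We should write, "This mean is the speed of thoracic fat body cells expressing GMA-GFP and NLS-mCherry, 16–19 hours after puparium formation at 25 °C, sampled every 90 seconds." A reporter effect is a credible but unproven risk. Before calling any speed normal, we should film siblings carrying only the driver and nuclear marker under identical conditions, and give the modellers their speed, keeping GMA-GFP for outlines.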